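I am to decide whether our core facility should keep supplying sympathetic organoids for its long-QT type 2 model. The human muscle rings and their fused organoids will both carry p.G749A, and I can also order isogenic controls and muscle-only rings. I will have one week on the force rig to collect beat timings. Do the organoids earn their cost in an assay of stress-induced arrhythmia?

I need a challenge that gives the neurons something to do. Isoprenaline would just make these mutants beat faster, and I might cancel the organoids for the wrong reason. Nicotine under atropine makes the same tissue irregular while sparing isogenic controls.

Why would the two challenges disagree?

Nobody knows. Alpha-adrenergic signalling or a co-transmitter such as neuropeptide Y might account for it. For this variant, it isn't established that the mutant organoid contributes, and a direct drug action on mutant muscle hasn't been excluded.

So I'll book separate runs of 1 µM isoprenaline and 30 µM nicotine under 100 nM atropine for both innervated genotypes. I'll compare interval standard deviations with baseline and across genotypes, then read the traces for extra beats. Muscle-only mutants will get nicotine under atropine too. Some will be uneven at rest, so only a rise above their own baseline will suggest a direct effect.

If irregularity is provoked only in innervated mutants given nicotine, we keep the organoids.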